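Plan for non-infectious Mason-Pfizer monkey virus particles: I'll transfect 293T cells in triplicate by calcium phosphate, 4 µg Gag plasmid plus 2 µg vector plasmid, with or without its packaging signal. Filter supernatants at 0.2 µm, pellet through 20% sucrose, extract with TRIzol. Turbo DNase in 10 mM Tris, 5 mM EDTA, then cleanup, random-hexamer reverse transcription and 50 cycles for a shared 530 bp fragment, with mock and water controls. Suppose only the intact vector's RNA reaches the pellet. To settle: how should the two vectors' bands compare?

Follow the plasmid through your steps. Micrograms go onto the cells, and some remains in the medium as fine calcium phosphate complexes or attached to debris and vesicles. Filtration, the sucrose cushion and TRIzol each reduce it, but some will reach the RNA fraction, regardless of the packaging signal.

It then meets Turbo DNase in 5 mM EDTA. The enzyme needs magnesium and calcium, your buffer supplies neither, and EDTA chelates any traces, so the plasmid stays essentially intact. Cleanup won't reliably remove it. Fifty cycles can detect a handful of copies, and even a millionth of 2 µg is roughly a few hundred thousand. Both plasmids carry your amplicon, while clean mock and water controls would say nothing about this carryover.

Expect a 530 bp band from both vectors, probably of similar intensity at plateau, even though only the intact vector's RNA is in the pellet. That would falsely suggest that the signal is dispensable. Digest in the supplied magnesium- and calcium-containing buffer, adding EDTA only afterwards, and run no-RT controls for every sample. Use qPCR or fewer cycles. Once the no-RT reactions are clean, the intact vector should give a band and the deletion little or none.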